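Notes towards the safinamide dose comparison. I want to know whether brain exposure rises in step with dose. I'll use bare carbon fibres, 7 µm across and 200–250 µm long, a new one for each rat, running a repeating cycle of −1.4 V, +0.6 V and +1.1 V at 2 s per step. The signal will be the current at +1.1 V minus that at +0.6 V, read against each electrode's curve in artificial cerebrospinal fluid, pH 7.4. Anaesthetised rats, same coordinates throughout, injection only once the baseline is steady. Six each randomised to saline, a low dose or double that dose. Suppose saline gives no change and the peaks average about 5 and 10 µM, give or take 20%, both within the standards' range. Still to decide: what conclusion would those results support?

I'm asking about a ratio, so I need to work out which errors would differ between doses. Proteins could coat the fibres and lower their sensitivity relative to the salt-solution calibration. But each rat gets a new, individually calibrated fibre, doses are randomised, and I wait for a steady baseline. Fouling should therefore remove a similar fraction of the signal in both groups. To turn a true threefold rise into an apparent doubling, it would have to cost the high-dose electrodes an extra third of their sensitivity, and protein exposure gives me no reason to expect that.

I also have to consider transport. During a two-second step the fibre consumes drug and draws more from its surroundings, and diffusion through narrow, tortuous extracellular spaces supplies much less than diffusion through free solution. My concentrations could consequently be several-fold too low. At the same site and with the same waveform, however, that factor should be about the same at both doses, so it cancels in the ratio. The currents also lie within the range covered by my standards, making electrode saturation unlikely.

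That leaves precision. If 20% is the standard deviation between rats, six per group gives a standard error of about 12% on the ratio, and a rough 95% interval of 1.5 to 2.6. I could distinguish a doubling from a plateau or a fourfold jump, though I could miss a modest departure from proportionality.

I would conclude that peak brain exposure at this site rises approximately in proportion to dose over the twofold range tested, with the flat saline response excluding injection effects and drift. I'd label 5 and 10 µM as apparent concentrations based on solution calibration. To extend the conclusion to total exposure, I'd compare the areas under the time courses as well.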